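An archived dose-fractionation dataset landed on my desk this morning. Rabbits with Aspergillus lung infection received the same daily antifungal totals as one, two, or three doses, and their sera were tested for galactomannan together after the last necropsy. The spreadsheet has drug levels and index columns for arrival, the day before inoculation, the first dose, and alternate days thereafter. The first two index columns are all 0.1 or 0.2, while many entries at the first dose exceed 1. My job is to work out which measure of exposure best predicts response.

The two columns from before inoculation are negative for every rabbit. That tells me how to read the positives at the first dose: antigen appeared after the animals were infected, as expected when disease is becoming established.

I would worry about a rabbit that was already high while uninfected. Such background can persist, hide a drug effect, and push the exposure target upward, which is why baselines are worth reading while replacement is possible. No animal here fits that description, so the late assay cost nothing and I have no exclusions to make.

I will run the ordinary linked pharmacokinetic-pharmacodynamic analysis on the full set, estimating final index and area under the index curve. Each goes into E = E0 − Emax × X^H/(X50^H + X^H), where E0 is the response without drug, Emax the greatest reduction, X50 the half-maximal exposure, and H the steepness. For exposure X, I will try peak concentration, area under the concentration curve, and time above the minimum inhibitory concentration, then see which best explains all three schedules.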